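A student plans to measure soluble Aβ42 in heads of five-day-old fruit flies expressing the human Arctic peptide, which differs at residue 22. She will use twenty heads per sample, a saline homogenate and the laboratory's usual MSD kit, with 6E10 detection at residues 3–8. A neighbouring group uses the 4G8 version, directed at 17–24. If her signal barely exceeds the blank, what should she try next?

The available alternative seems disqualified because its target carries a substitution just where it attaches. Yet such a change may be tolerated, and success in a crude extract also turns on nonspecific signal and on which parts of the molecule are present and exposed. Sequence inspection measures none of these.

If she dismisses 4G8 unseen, the student may sacrifice replicates to make larger pools, or wrongly decide that young flies lack soluble peptide. In young homozygous Arctic knock-in mouse brain, 4G8 is reported to give the more sensitive MSD assay despite its altered epitope. Support is limited to one laboratory, and since the cause is unknown, the advantage cannot be assumed in flies.

She should next divide a single concentrated head extract between the kits and dilute it in twofold steps, including extract from flies without the transgene to show background. The kit to retain is the one that measures Aβ42 furthest along the series with satisfactory linearity and spike recovery. Because even that kit may underestimate the mutant, amounts per head require a synthetic Arctic Aβ42 standard.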